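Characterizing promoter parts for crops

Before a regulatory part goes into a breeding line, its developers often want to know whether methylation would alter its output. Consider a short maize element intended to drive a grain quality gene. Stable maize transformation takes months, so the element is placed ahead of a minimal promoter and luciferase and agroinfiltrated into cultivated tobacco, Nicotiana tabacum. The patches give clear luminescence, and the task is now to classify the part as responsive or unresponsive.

Most workers would first target a methyltransferase to the element and pass the part as unresponsive if the light held steady. Yet a leaf may methylate incoming DNA itself, so even a strongly dependent element can show no response to added enzyme.

A sound test therefore includes a demethylase. Direct dCas9-TET1 to the element's center and to each end in separate patches, since editing seems to act locally. On the same leaves, include scrambled guides, dead TET1 and unfused dCas9. A bare minimal promoter and a known methylation-independent element serve as negative controls.

Divide the targeting/scrambled ratio for active TET1 by that for dead TET1, and test its logarithm against zero across plants. A quotient below one indicates that methylation supports expression, and one above one indicates repression. Retain the methyltransferase and its dead control for elements that escape host methylation.

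This precaution rests on indirect evidence from a single element in N. benthamiana, so check tobacco by bisulfite sequencing targeted and scrambled samples. Steady light is informative only if methylation moved. Where the leaf is saturated, test added methylation in budding yeast, remembering that it lacks plant regulators and can miss a real response.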